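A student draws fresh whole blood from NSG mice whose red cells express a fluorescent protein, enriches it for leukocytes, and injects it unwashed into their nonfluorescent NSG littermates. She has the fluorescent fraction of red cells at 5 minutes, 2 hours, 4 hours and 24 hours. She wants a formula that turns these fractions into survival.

The measured fraction is F(t) = D × S(t) × C(t) / N, where D is the dose, S the surviving share, C the share of survivors circulating, and N the roughly constant total of circulating red cells.

Dividing by the baseline therefore gives relative survival whenever C stays constant. With leukocyte-enriched human blood, early sequestration lowers C by 5 minutes, and apparent release later lifts the curve above 100%.

These donors, however, are littermates, whose fresh red cells stay in circulation. C cancels, so calculate survival as usual: 100 × F(t) / F(5 minutes).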